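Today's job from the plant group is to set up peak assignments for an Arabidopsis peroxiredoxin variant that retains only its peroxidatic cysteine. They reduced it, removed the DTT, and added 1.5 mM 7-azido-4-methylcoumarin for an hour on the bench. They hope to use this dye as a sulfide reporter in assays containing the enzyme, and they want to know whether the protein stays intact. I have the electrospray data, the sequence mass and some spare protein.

My first instinct is to enter just the sequence mass, since nobody added copper or an alkyne. But this is a millimolar aryl azide with a very reactive thiol, and an hour can be enough for them to form a sulfenamide with loss of nitrogen.

So I need three rows. Remaining reduced protein goes at 0 Da, though it may not be the largest peak. The adduct goes at 201.18 − 28.01 = +173.17 Da. Sulfur loss goes at −32.06 Da, which means I must deconvolute below the parent and avoid confusing it with dehydroalanine at −34.08 Da. I don't expect an adduct retaining the whole azide.

I'll use the spare protein for solvent-only and thiol-blocked samples. Both new peaks should be missing there if they need the free cysteine.

The origin of sulfur loss is unsettled, so I'll also reinject with gentler source settings. If that peak shrinks as the adduct grows, the adduct is probably fragmenting. The precedent is just one protein with a different azidocoumarin, so I'll run a time course at their assay concentration before quoting any extent.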